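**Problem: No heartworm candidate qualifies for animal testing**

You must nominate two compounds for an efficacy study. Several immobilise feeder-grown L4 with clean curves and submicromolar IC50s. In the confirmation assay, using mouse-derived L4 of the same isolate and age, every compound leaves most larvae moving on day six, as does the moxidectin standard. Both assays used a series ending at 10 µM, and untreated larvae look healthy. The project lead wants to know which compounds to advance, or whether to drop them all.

**Likely cause:** The confirmation series may end before the responses begin. Feeder-grown larvae survive well but are underdeveloped, and this probably exaggerates their sensitivity. With host-grown L4, the moxidectin IC50 can rise from below one micromolar to tens of micromolar. Flat curves ending at 10 µM therefore cannot rank your candidates or justify abandoning them.

**Remedy:**

1. Postpone the nomination and retest up to 300–1,000 times each compound's cultured IC50. Everything else depends on reaching the active range.
2. Before committing larvae, look for precipitation in complete medium and cap each series at its highest soluble dose. Quote nominal concentrations, and give the vehicle control the greatest solvent level used.
3. Keep one dose near the cultured IC50 and concentrate the remaining larvae toward the top. For moxidectin, use 0.3, 3, 10, 30, 60 and 100 µM, adding 200–300 µM only if it remains dissolved.
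4. Include cultured larvae in the repeat. Their response checks the stocks, while shorter bodies and incomplete moults confirm the developmental difference.
5. Model day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), with C as concentration. Require observations above and below 50%, and flag estimates without an upper plateau as approximate. Where immobility stays under half, enter the IC50 as greater than the highest usable dose.
6. Choose candidates using the host-reared results together with exposure and tolerability data. Treat close estimates as ties, and do not rank two compounds by their lower bounds.

**Cautions:** Do not multiply the cultured IC50s by a common factor to avoid retesting. Evidence covers very few drugs, and each compound may shift differently, which could change the order. Also avoid rejecting a compound solely because paralysis requires a high concentration. Moxidectin itself reduces larval numbers in animals despite its high IC50 in this assay, so such a value establishes neither resistance nor lack of efficacy.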